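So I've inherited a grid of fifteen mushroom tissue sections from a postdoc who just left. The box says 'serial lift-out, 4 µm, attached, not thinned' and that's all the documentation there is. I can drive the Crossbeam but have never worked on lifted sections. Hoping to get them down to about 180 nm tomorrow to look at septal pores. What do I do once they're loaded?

Start by mapping the grid, then prepare and coat the leading edges and thin in stages, much as for ordinary cryo lamellae. Before loading, look for an orientation mark or autogrid cutout, since the ion beam needs to meet the sections' front edges.

Survey at 2 to 3 kV in the SEM and about 10 pA in the FIB. Favour sections that are flat, clean and attached on both sides. Find the milling angle by tilting until a section appears edge on, often with the beam around 10 to 20 degrees to the grid. Record their order, since neighbours probably sample adjacent tissue.

Assume they need protection unless you can see a continuous platinum layer on the front. First cap the tops with a thin layer of cold GIS platinum, since even gentle smoothing through a bare top can leave grooves that seed curtains. Smooth the fronts at about 1 nA with the grid perpendicular to the ion beam, then return to the milling angle and coat them with roughly 1 µm using your facility's usual timing. Sputter coat if they charge. The cap's benefit varies between labs, so check your first section for grooves before coating the fronts and for curtains as you thin.

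Take one mediocre section all the way first. Choose a window 10 to 15 µm wide, well clear of the attachments. At 30 kV, mill both faces at 300 pA down to 1.5 µm, 100 pA to 700 nm and 50 pA to 350 nm. Polish at 10 to 20 pA towards 180 nm, with about half a degree of overtilt if the back stays thick. Stop early if it bends or the platinum runs out, since 220 nm is still useful. For sections attached on only one side, use a narrower window and gentler currents.

Then rough the best six to eight and polish them together in the last hour or two to limit ice buildup, keeping the others in reserve.

Septal pores are easy to miss, because you keep under five percent of each section. Look for cross walls with the central dolipore swelling in brief SEM images as you thin. When one appears, stop on that face and remove the rest from the other.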